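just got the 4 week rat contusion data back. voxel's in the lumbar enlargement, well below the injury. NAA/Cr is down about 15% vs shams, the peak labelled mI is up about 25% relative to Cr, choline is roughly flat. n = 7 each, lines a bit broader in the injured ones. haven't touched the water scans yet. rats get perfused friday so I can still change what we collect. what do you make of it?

The NAA drop suggests neuronal dysfunction or axonal loss below the lesion. Glial activation is also plausible at four weeks, but the mI peak alone can't show it in lumbar cord. Freeze some unfixed cord on Friday, because fixation rules out the metabolite assays that could tell you what rose.

There are three things to check first.

1. Much of the mI peak may be glycine, which sits at 3.55 ppm and is abundant in lumbar grey matter. It can rise in inflamed mouse cord, though that may not hold after rat contusion. Refit with glycine in the basis, out to 4.2 ppm, and credit inositol only if its other resonances, such as 4.06 ppm, rise too. Report the sum if the two won't separate. If you can rescan, add a TE of around 70 ms, where inositol is much weaker and the glycine singlet persists.

2. Broader lines can bias the fit. Broaden the sham spectra to match the injured ones, add noise to match SNR, and refit. Whatever group difference that reproduces is artefact.

3. Creatine may have moved. It can't explain opposite changes in NAA and mI, and flat choline is reassuring, but it could distort their sizes. Process the water scans now, remembering that oedema or extra CSF around an atrophied cord can shift that reference too.

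On Friday, I'd do the following.

1. Flush with cold saline only, quickly remove the enlargement and split it at the midline. Locate the voxel by vertebral level, since cord segments lie rostral to their namesake vertebrae.

2. Snap-freeze one half for NMR or LC-MS of myo-inositol, glycine, NAA and creatine. Keep time to freezing short and equal, and alternate injured and sham animals.

3. Immersion-fix the other half in 4% PFA for about 24 hours for GFAP, Iba1, NeuN and neurofilament. Fix the epicentre too, to measure lesion severity.

If you need perfusion fixation, take a fresh lumbar piece first only if you've practised it, and otherwise rely on the rescan. With seven per group, plot individual animals and confidence intervals. Higher extract inositol alongside stronger GFAP staining would make the glial interpretation convincing. Higher glycine would point to altered amino acid metabolism, leaving gliosis to be judged from the stains.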